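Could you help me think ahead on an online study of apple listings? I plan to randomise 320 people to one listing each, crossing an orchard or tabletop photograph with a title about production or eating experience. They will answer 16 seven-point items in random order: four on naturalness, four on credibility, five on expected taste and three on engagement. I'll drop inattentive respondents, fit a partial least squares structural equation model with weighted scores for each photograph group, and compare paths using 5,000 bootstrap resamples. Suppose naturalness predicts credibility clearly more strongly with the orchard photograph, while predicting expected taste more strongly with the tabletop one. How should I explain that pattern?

Roughly 140 to 150 respondents per photograph should remain, giving standard errors near 0.1 for differences between standardised paths. A clear difference therefore means about 0.2 or more.

Separately estimated weights could make the scores measure different things. However, four or five well-correlated items yield composites that typically correlate above roughly 0.98 under moderate reweighting, moving paths by only hundredths. A shift of 0.2 would require items to change meaning substantially, which is unlikely with identical questions about similar apples. A compositional invariance test and an equal-weight refit can confirm this.

Orchard naturalness ratings could also saturate near seven. That compression would tend to weaken both orchard paths, whereas one strengthens. Explaining the reversal would require separate ceilings on tabletop credibility and orchard taste, which is improbable and would be obvious in the distributions.

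The pattern is best read as the photograph changing what naturalness signals. An orchard displays provenance, so perceived naturalness supports belief in the listing, while a tabletop evokes eating, so naturalness informs expected flavour. This should be reported as moderation by photograph, supported by direct tests of the path differences. The psychological account remains an interpretation, since naturalness was measured rather than manipulated, and it implies nothing about which photograph earns higher average ratings.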